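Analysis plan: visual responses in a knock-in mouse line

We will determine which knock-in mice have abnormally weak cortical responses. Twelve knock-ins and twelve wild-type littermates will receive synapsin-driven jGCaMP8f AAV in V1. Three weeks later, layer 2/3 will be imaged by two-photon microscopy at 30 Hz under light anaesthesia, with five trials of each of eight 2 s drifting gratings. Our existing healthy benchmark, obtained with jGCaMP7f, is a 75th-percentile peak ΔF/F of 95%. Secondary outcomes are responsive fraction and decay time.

Under these conditions jGCaMP8f yields only about 0.4 times the peak ΔF/F of jGCaMP7f, while jGCaMP8m yields about 0.85 times and jGCaMP8s about 1.9 times. All three have larger single-spike responses, so scaling by sensitivity would mislead. Brief peaks fall between frames 33 ms apart, and faster decay and greater linearity probably reduce build-up during spike trains. Keeping our benchmark, or lowering it modestly, would classify healthy mice as impaired.

1. We will subtract 0.7 times the neuropil signal and calculate (F − F0)/F0, averaging F0 over the 0.7 s before stimulus onset. Each cell's amplitude will be its peak during its preferred grating. Archived data will be processed identically, with the same inclusion rules and five trials, to confirm the benchmark.

2. We will multiply that benchmark by the new-to-old indicator ratio. The expected healthy score is 95% × 0.4, or about 38%.

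3. Cells will count as responsive if one-way ANOVA shows a stimulus-evoked increase at P < 0.01. No inherited ΔF/F floor will apply, because it would discard real jGCaMP8f responses. Decay measurements will additionally require a trial-averaged peak four standard deviations above baseline.

4. Each mouse will receive its own 75th-percentile score. Normal limits will come from the distribution of littermate scores, and knock-ins below the lower limit will be flagged. The converted benchmark rests on limited evidence and supplies only an approximate centre. Responsive fractions will also be judged against littermates, since these depend on the indicator.

5. We will image a narrower field at about 120 Hz, keep every fourth frame, and compare amplitudes to estimate missed peaks. Blank periods will be processed identically, because noise inflates maxima. Sampling's share of the gap is uncertain, so faster scanning may not close it.

We will remeasure the ratio if we change frame rate, stimulus, cell type or expression method, use awake animals, or adopt time-averaged scores.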